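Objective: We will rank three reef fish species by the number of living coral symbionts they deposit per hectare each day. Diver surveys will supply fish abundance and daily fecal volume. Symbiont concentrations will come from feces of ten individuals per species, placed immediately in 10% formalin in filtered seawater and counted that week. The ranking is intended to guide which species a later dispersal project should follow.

The ranking hinges on living cells, so total counts could favor a species shedding mostly dead ones. Fortunately, trypan blue still discriminates after this fixation, leaving Symbiodiniaceae fixed alive golden-brown and turning previously dead ones blue. We will stain for five minutes at 0.16%, alongside identically fixed and stored healthy and heat-killed controls. Brown-cell concentrations, corrected for fixative and stain dilution, will be averaged across fish, zeros included. We will rank species by mean concentration × daily fecal volume per fish × fish per hectare, reporting estimated live deposition without implying growth or colonization.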